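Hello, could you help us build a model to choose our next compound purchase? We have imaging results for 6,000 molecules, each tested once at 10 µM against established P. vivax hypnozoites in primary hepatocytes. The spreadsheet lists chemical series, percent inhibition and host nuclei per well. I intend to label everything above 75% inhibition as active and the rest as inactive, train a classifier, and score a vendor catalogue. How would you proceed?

Fix the labels before choosing a model. Hypnozoites leave the count only when cleared, which appears to require healthy host cells. A selective compound overdosed at 10 µM can leave them all visible, and your classifier would learn to avoid its series.

1. Calculate nuclei loss as 100 × (1 − test nuclei/vehicle nuclei).
2. Label compounds with roughly 20% loss or more as unresolved, at any inhibition, and withhold them from training and validation. Apply your cutoff to the rest.
3. Retest the unresolved group at 1 and 0.1 µM, including those whose parasite counts never moved. Merely deleting them would still lose any masked actives.
4. Confirm candidates with twelve threefold dilutions from 50 µM in duplicate. Exclude toxic, rebounding points from potency fits, but plot them.
5. Assign an active label only for reproducible inhibition without nuclei loss, then train, keeping toxicity as a separate output.

Most retests will probably prove nonselective. The yield is unknown and the evidence comes from one platform, so check your own curves for rebound alongside host damage.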